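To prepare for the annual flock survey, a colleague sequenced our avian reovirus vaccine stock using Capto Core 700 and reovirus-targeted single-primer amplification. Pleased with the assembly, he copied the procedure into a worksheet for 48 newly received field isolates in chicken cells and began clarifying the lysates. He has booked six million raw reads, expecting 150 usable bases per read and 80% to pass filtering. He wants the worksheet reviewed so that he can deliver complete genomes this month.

The worksheet needs one major addition, which is removal of host rRNA before cDNA synthesis. His vaccine test could not reveal this need. Culture-adapted virus may supply most of the reads under conditions where field isolates supply only about 1–5%. Host nucleic acids larger than the resin's cutoff of about 700 kDa probably travel with the virions, and targeted amplification still copies much host material. Depleting the rRNA usually brings virus into the majority.

The revised bench procedure starts with two resin treatments of the clarified lysate and RNA extraction from the unbound fraction. He should then hybridize that RNA to DNA probes spanning chicken 18S, 28S and mitochondrial RNAs. RNase H cuts the bound RNA, DNase I clears the probes, and beads clean the sample. Reverse transcription, single-primer amplification and library preparation come afterward. Neither Benzonase nor a sucrose gradient is a dependable substitute.

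The booking also needs revisiting. A mean of 200× should put about 30× on each segment, so the requirement is:

Raw reads per isolate = 200 × 23,500 / (150 × 0.8 × viral fraction).

He has allowed 125,000 each. At the 2% plausible for his original procedure, he would need nearly two million. Depleted libraries need about 390,000 at 10%, the prudent assumption for new isolates, or about 78,000 at 50%, which is reasonable for plaque-purified ones. He should therefore reserve about 19 million reads plus a margin for pooling error. Because these expectations rest on a small evidence base, he should map a pilot of his own field isolates to chicken and virus, and reduce the booking only if it justifies doing so.

Before reporting, he should filter out host reads, assemble de novo, and confirm ten individually well-covered segments adding up to roughly 23.5 kb. Mean depth alone does not establish completeness. Excess length with divergent, well-supported versions of a segment points to a mixture that may require plaque purification or more sequencing.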